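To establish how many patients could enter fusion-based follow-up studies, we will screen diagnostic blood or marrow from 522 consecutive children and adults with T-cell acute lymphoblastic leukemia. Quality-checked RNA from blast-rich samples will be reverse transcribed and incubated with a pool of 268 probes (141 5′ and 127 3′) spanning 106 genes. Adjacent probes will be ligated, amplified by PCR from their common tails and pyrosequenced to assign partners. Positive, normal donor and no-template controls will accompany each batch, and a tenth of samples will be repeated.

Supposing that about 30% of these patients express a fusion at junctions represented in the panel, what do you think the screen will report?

My first thought is that 141 probes on one side and 127 on the other allow nearly 18,000 pairings, which sounds like plenty of room for spurious products. But the ligase needs two ends held directly together on a template, and only a joined molecule carries both PCR tails. Ligation without a template is inefficient, and a false call would also have to give a readable sequence identifying two partners. Any pairing common enough to add several percentage points should appear in the normal donor or no-template controls as well.

Could the pool hide real fusions instead? Each probe finds its own cDNA target largely independently, and unligated probes cannot amplify exponentially. The common primers limit amplification bias, and a sample usually has only one dominant fusion, so there is little competition and the pyrosequencing trace should be readable. An occasional variant under a ligation site or a pair of coexisting fusions might cost a call, but I would expect few such cases.

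Then I think about the handling. Heparin carried over from collection can inhibit the enzymes, and reverse transcriptase can occasionally switch templates. However, RNA purification usually leaves a workable sample, the short probe targets tolerate some fragmentation, and switching would rarely recreate an exact exon junction at appreciable abundance. To pull 30% down to 25%, I would have to lose one true positive in six, which is implausible with quality-checked RNA from blast-rich samples.

I expect the screen to report fusions in about 30% of patients, or roughly 155 to 160 of the 522, perhaps a few fewer. Sampling uncertainty is about four percentage points either way. That is a sound count of candidates for follow-up, covering the junctions represented in the panel.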